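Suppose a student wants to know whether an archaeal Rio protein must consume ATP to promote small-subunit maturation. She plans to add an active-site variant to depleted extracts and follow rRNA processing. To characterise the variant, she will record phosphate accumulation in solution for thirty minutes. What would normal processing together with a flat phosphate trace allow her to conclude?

A free-phosphate trace counts only phosphate that has left the enzyme. Hence ATP split = free phosphate + retained phosphate. A flat trace limits the first term, while the second could reach one per active site, possibly enough for maturation.

Human RIOK1 D324A makes this worth checking. Its active-site density on matured 40S subunits fits ADP and a phospho-aspartate, so my money is on that mutant splitting ATP. For the archaeal variant, I have only a suspicion.

Every cleavage yields one ADP, so total ADP supplies the missing count. Mix excess enzyme with alpha-labelled ATP, denature timed samples to release bound nucleotide, separate by thin-layer chromatography, and calculate ADP/(ADP + ATP). Compare wild type, variant and a binding-deficient control, with and without particles, measuring free phosphate alongside.

Should the variant beat the control, my first try would be buffer versus ATP versus non-hydrolysable AMP-PNP on stalled particles. Stimulation by the analogue would argue against needing hydrolysis. She should count total ADP before drawing any conclusion about catalysis from the extracts.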